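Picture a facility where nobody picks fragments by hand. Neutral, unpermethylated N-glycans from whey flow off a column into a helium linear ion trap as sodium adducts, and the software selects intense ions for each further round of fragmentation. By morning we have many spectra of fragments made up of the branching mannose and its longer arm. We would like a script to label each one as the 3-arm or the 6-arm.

What must that script read first? It must read the chain of precursors, because the software can reach the same fragment mass by removing either the core or the shorter arm last. Sort the spectra by that final cleavage, and never average the two groups.

Now compare the losses of 60, 90 and 120 Da. With the core removed last, a 1→6 linkage gives about 5:3.5:1. With the 3-arm removed last, that very linkage gives about 4:6:1. Notice that the tallest peak has changed while the glycan has not. A script that picks the winner will mislabel the second group, and one that fits a single 1→6 reference will report a false mixture.

So let it call 1→3 only when the 90 Da loss is at least five times each of the others. Then schedule a targeted run with the cleavages reversed, in which a longer 6-arm should switch patterns. Remember that these are empirical numbers with a narrow basis. Put a known glycan through both routes on your own instrument before trusting the labels.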